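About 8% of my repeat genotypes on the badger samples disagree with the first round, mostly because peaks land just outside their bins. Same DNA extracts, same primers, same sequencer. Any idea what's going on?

Most likely the sizing has drifted slightly between rounds, and your bins are too tight or off centre. Plot the difference in unrounded size between rounds for each allele, by locus and run, and see which of these patterns you get.

1. A consistent shift of a few tenths of a base points to run conditions, such as polymer age or lot, a new array or room temperature. It can differ between loci and dyes. Use the samples shared between rounds to calculate an offset for each locus, then recentre the bins for that batch, keeping the allele names.

2. Small scatter in both directions suggests narrow bins. About ±0.5 bp is usual, and you can go to around ±0.8 for dinucleotides if there are no intermediate alleles. If peaks are also broad, replace the polymer and buffer.

3. Errors confined to certain wells or sizes suggest a miscalled size standard or overloading. Check the standard's peak labels, and confirm that both rounds used the same standard and sizing method. Dilute off-scale products about 1:10 and rerun them.

4. Jumps of about one base at particular loci, often with split peaks, mean variable A addition by Taq. If peaks are a base short, add a final extension of 30 to 45 minutes at 60 °C and always score the same peak. If they are a base long, check whether that plate waited unfrozen. With some primers and mixes, Taq adds a second base within days in the fridge, or sooner on the bench. Longer extension can worsen that, so run or freeze products straight after cycling.

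If the pattern is unclear, run stored products from both rounds side by side for about eight mismatching samples, alongside fresh PCRs, since both stored sets could have gained a base. If they all agree, it was probably the run, and if they still differ, it was the PCR or storage.

Then reanalyse both rounds with the same settings and recalculate the error rate, which will probably resolve most mismatches without new PCRs. Count any remaining heterozygote versus homozygote disagreements separately, since these suggest allelic dropout, particularly with hair or faecal DNA, and need at least three replicates. Putting the same two or three reference badgers on every future plate will make drift easy to correct.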